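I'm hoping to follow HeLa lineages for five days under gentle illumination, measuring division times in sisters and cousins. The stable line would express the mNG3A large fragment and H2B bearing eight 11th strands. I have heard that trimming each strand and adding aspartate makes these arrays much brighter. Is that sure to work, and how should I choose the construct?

Yes, this redesign works for mNG3A on H2B in HeLa cells. With stable expression, expect the best eight-copy version to be around nine times as bright as eight native strands. Its emission spectrum is unchanged, so keep your filters. Native repeats are a poor investment, with four giving only about a third more light than one. The large improvement belongs to the best variant, though, so make a small panel to find it.

1. Take residues 14–16, Asp-Met-Met, off all eight repeats. End each repeat with one aspartate in one design and two in another. Make a second version of each with phenylalanine 12 changed to tyrosine.

2. Assemble all four designs at the full eight copies, and build a native eight-copy control. Keep H2B as the partner, since it suits cell labelling and lets you follow chromatin through division.

3. Express them stably with the same large-fragment construct and a co-expressed reference fluorophore. The transient recipe of 100 ng tag plasmid plus 400 ng large-fragment plasmid per well of a 24-well plate is meant for four copies or fewer, and even there nobody can promise saturation.

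4. Image at identical settings, subtract background, and rank by nuclear green divided by reference signal. This keeps a highly expressing line from passing as a better tag. Brightness will still lag behind copy number: four redesigned strands give just over double the light of one.

5. Look for clumps in the strongest expressers. An optimized red strand can behave at four copies yet aggregate at eight under high expression, which is reason to look at your green arrays too.

Take the brightest variant that beats the native control without clumping, and start your lineage movies at the lowest illumination that tracks it reliably.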